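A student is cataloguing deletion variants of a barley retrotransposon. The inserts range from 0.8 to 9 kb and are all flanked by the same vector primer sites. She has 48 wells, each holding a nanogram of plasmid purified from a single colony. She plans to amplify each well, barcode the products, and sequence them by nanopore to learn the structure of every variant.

**1. What is the usual approach, and when does it fall short?**

The usual approach is one continuous long-range PCR. It can fall short when a few dozen templates of very different lengths share a tube and must yield a whole library without losing the long ones. That situation calls for four rounds of ten cycles, with bead cleanup and transfer of one third into fresh mix between rounds, before any thought of size fractionation.

**2. Does that difficulty arise here?**

It does not, because each well contains an abundant supply of one clone. The lengths differ across the plate, but a 9 kb insert never competes with a 0.8 kb insert during amplification. Splitting the PCR would only add handling.

**3. How should she proceed?**

She should run a standard long-range PCR in each well, with an extension long enough for 9 kb, and check for one main band. She can then clean and barcode the products and pool equal molar amounts, using fmol ≈ 1,515 × ng / length in bp.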